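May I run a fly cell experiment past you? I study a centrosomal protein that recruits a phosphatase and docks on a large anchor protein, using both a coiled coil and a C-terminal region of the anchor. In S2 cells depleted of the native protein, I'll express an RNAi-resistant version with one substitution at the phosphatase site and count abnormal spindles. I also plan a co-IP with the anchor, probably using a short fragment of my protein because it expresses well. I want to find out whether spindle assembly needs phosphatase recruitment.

Most people would show that the mutant still brings down the whole anchor and call it selective, but with two docking regions that band may survive the loss of one. Abnormal spindles could then come from faulty docking, missing phosphatase or both. Your mutant may well be clean, since such a defect hasn't been demonstrated for this pair, but you can find out directly.

First, do the binding work with the RNAi-resistant construct that goes into the spindle assay, with the same tag and boundaries. A substitution can spare binding in a short fragment and disturb it in a longer one. Check that the wild-type construct binds the anchor and that the mutant accumulates to a similar level. Confirm the loss of phosphatase as well.

Second, and most important, prepare three anchors: the intact protein, one without the coiled coil and one without the C-terminal region. Precipitate wild type and mutant with each on the same day, from matched inputs. Each deletion forces the complex to rely on the remaining region. Wild type has to recover all three, because a deletion that neither bait binds tells you nothing about the mutation. If only the mutant loses one, it has an extra binding defect, although the blot won't say whether that is direct or indirect.

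Third, if you find that defect, ask which docking contact the spindle needs. Disable each separately in the same rescue background, leaving the phosphatase site alone, and verify that the unaltered control still rescues. If spindles remain normal, that contact is dispensable. If they need the very contact your mutant has lost, your mutant cannot establish whether the phosphatase also matters.

If the mutant binds all three anchors normally, take lost phosphatase recruitment as the favored cause of any spindle defect. If it drops one, report the phenotype as confounded and seek a cleaner substitution.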